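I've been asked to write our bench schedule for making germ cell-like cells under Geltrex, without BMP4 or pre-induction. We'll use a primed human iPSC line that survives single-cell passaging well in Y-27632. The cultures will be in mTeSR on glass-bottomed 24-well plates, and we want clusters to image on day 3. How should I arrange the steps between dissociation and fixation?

Death after dissociation is what most people would plan around, but this line copes well with the inhibitor present. What I haven't settled is the gap between plating the cells and changing their surroundings. It's easy to treat such a gap as a rest, although cells with several fates open to them may answer the same signal differently a day later.

By habit, I'd let them attach overnight and add Geltrex as I took the inhibitor out. In this system that gives epiblast-like or amniotic cysts with no germ cell-like cells. I'd have healthy cultures, no clusters to image, and a temptation to blame the line. Overlaying at about 2 hours gives germ cell-like cells along with amnion-like ones. I couldn't have deduced that interval, and nobody knows why it matters.

So the first overlay has to go on while the cells still need their ROCK inhibitor. I'll coat with 1% Geltrex for an hour at 37°C, then seed 30,000 cells per cm² at 09:00 with 10 µM Y-27632. At 11:00 I'll gently change to mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632. At 09:00 the next day I'll give fresh overlay without inhibitor, and renew that daily until fixation.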